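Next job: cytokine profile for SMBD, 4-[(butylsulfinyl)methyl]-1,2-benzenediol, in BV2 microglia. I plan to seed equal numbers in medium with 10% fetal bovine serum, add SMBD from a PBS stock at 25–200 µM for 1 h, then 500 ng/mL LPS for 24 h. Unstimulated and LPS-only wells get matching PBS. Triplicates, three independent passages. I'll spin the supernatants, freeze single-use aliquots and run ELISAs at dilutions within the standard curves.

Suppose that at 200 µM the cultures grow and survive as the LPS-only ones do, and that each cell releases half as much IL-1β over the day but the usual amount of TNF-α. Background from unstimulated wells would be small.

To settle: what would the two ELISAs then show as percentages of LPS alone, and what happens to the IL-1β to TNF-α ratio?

A sandwich ELISA reports the concentration of cytokine that has accumulated in the medium. With equal volumes, that depends on how many cells were secreting over the day and how much each released. Dividing a treated well by LPS alone therefore gives relative output per cell, provided the cell numbers match.

That condition deserves a thought with a catechol at 200 µM, because killing cells could lower a cytokine without any anti-inflammatory action. To explain a halving, though, SMBD would have to remove roughly half the secreting population for much of the incubation. Here the cultures start with equal numbers and grow and survive alike, so there is no such loss. Simple cell loss would also tend to pull TNF-α down along with IL-1β, and TNF-α is unchanged. Toxicity does not explain this pattern.

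At 200 µM, the IL-1β ELISA should therefore read about 50% of LPS alone, and the TNF-α ELISA about 100%. The IL-1β to TNF-α ratio falls to 0.5 times its LPS-only value, whatever the absolute concentrations are. Subtracting the small unstimulated background will barely move these figures.

I will correct each concentration for its dilution, average the triplicates, and normalize to the LPS-only wells from the same passage, treating the three passages as the independent replicates. The result would be recorded as a selective halving of IL-1β release, with TNF-α release preserved.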